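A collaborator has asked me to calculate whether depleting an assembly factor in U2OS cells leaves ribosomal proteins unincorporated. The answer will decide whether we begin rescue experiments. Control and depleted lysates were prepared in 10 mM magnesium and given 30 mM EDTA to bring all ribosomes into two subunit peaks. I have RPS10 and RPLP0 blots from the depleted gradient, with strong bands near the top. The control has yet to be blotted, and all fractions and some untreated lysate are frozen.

A quick calculation would count those upper bands as protein that never assembled, when it may have come off in the tube. Removing magnesium loosens rRNA, and 30 mM EDTA appears to release practically all RPS10 from human small subunits, along with some RPLP0 from large ones. Healthy cells could look severely defective. Subtracting the control would not rescue RPS10 either, because a background near total release leaves no room to see an increase.

I will work through it in this order.

1. I will run the untreated control and depleted lysates in magnesium-containing gradients, beside matched EDTA portions. The untreated pair is the one that can address incorporation.
2. I will keep all fractions, loading zones included, and prepare RNA and protein from each.
3. I will find the subunits in each gradient from absorbance and 18S and 28S rRNA before interpreting any band. EDTA slows their sedimentation, so each condition needs its own boundaries.
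4. I will check that treatment collapsed polysomes and 80S ribosomes while leaving rRNA intact.
5. I will blot from top to bottom with input, looking for full-length protein to distinguish release from breakdown.
6. I will divide each signal by the proportion of its fraction loaded. The unbound share is then the sum in light fractions lacking the corresponding rRNA divided by the sum over all fractions.

The evidence for RPS10 stripping is qualitative and may not hold in every cell line or buffer. Comparing control lysate with and without EDTA will tell me whether it happens in ours. Switching antibodies is no shortcut unless I show that the new protein stays with 18S.

If depletion reproducibly raises the unbound share in untreated lysate, I will recommend the rescue experiments. If the light pools appear only after EDTA, I will report that they do not demonstrate failed incorporation.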